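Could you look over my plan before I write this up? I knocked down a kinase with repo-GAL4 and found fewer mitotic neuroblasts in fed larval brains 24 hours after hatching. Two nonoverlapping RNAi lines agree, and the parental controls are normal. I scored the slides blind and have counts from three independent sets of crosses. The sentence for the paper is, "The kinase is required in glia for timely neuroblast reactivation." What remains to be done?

Go ahead with the usual analysis. Counting a driver's labeled cells by subtype matters when you assign a phenotype to one kind of glia, because a supposedly specific driver may reach other kinds too. Your sentence claims only a glial requirement, and you used a pan-glial driver, so that mapping is unnecessary. Compare each knockdown with its parental controls, treating each larva as one observation and accounting for the separate sets of crosses. Report the effect sizes with confidence intervals, and keep the sentence as written.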